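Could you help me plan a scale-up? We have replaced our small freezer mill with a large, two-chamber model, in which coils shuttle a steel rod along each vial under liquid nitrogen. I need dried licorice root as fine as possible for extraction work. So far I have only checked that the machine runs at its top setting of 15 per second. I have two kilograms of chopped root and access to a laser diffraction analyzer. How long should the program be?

The sizes you will measure result from both the number of blows and their strength. The rod needs time to cross the vial, so a rapidly reversing field may turn it back early and soften each blow. That explanation is untested, but the practical risk is that top speed can leave powder about twice as coarse as a middle setting, even after extra grinding. Settle the rate before the length of the program.

1. Weigh out equal portions at the full load you intend to use. Settings from the small vials may not carry over.
2. Program 5 minutes of precooling and four 3-minute cycles, separated by 1 minute of cooling.
3. Mill one portion at 10 per second, then fresh ones at 8, 12 and 15. This comparison matters most. Keep the spacing tight near the best rate, since being off by two can add about half to the diameter.
4. For each powder, calculate D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the volume fraction at diameter dᵢ. Choose the lowest, and check the 90th-percentile diameter, D90, for leftover coarse pieces.
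5. At that rate, try four cycles of 1, 2, 3, 4 and 5 minutes. Keep the shortest program beyond which size stops improving.
6. Verify the winning rate and those on either side with separately milled loads.

If your extraction can tolerate altered chemistry, roasting at 180 °C for 15 minutes beforehand may give finer powder. A few minutes longer can scorch the root and undo some of the benefit. Leave it out if you want native constituents, because it changes color, solubility and composition.

These starting values rest on one material in one mill, so let your own measurements decide. Compare rates again after any change of material, load or vial, and do not apply the settings to ball or rotor mills.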